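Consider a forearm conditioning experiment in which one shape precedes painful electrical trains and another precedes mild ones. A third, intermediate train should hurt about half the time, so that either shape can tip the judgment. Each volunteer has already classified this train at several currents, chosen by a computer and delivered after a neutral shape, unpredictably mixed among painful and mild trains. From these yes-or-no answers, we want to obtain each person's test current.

Fit each person's answers and use the midpoint. If sensation grows linearly with current I, with logistic noise, and pain is reported above a criterion, then P(pain) = 1/[1 + exp(−a − bI)]. Setting P = 0.5 gives I = −a/b.

This transfers to testing provided the same curve applies. When volunteers adjust the current themselves, it can hurt considerably more at test, possibly because control, predictability and surrounding pain change. Here, the answers already came from imposed, unpredictable trains among painful ones. The conditions match, so use −a/b without subtracting anything.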